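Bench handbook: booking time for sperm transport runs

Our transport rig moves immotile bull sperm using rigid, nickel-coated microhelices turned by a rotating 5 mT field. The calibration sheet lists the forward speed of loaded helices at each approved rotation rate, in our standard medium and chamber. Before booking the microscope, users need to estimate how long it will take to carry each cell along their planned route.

1. Identify what supplies thrust. When a beating sperm pushes a magnetic cap, a static field can add roughly 60% to its speed, probably by restraining the head and reshaping the beat. Our cells are immotile and the helix does the work, so there is no beat to reshape.
2. Read the loaded speed at your rotation rate directly from the sheet, because it already includes the cargo's drag.
3. Divide route length by that speed, with no multiplier, to get transport time.
4. Add time for pickup and release, since the calibration covers travel only.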